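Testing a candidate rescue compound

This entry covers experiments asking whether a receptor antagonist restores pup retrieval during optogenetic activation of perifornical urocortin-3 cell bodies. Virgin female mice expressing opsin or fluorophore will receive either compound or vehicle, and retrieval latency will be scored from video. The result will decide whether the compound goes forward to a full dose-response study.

1. Enrol only pup-naive females, and habituate them to injections, room and tether without pups. Do not screen for retrieval, because screening may act like a baseline.

2. Stimulate during the first pup encounter. Females given one laser-off test first stay parental under later activation. The vehicle group would then have no deficit to rescue, and a useful compound could be discarded.

3. Use laser ON, OFF, ON as a workable schedule, with fixed gaps of at least 24 hours. Match order and light delivery across all four groups, so that their testing histories are comparable.

4. Confirm suppression in the vehicle groups by testing the opsin-by-session interaction, with non-retrievers' latencies censored. Expect the deficit mainly in the second ON session, since controls improve with each test. An overall group effect may be absent.

5. Compare the opsin-control gap in that session between compound and vehicle. The schedule mixes acute and cumulative effects, so it cannot say which the compound alters. Advance the compound only if vehicle animals show a deficit and the compound reduces it.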